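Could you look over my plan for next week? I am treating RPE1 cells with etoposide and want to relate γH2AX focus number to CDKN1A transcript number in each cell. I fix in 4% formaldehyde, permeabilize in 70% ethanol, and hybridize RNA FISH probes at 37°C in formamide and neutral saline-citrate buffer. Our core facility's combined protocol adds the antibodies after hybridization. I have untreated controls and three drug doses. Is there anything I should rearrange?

Keep the facility's order. Histone staining needs to be finished early when a protocol includes methanol:acetic acid, which extracts histones before antibodies can label them. Your cells see formaldehyde, ethanol and neutral buffer, so that cause of loss is absent.

Hybridize, stain with RNase-free reagents, and count transcripts and foci per cell using the same settings across doses. Experience with combined staining varies among labs, so include the usual antibody-only and probe-only coverslips and confirm that each signal holds up in the combined sample.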